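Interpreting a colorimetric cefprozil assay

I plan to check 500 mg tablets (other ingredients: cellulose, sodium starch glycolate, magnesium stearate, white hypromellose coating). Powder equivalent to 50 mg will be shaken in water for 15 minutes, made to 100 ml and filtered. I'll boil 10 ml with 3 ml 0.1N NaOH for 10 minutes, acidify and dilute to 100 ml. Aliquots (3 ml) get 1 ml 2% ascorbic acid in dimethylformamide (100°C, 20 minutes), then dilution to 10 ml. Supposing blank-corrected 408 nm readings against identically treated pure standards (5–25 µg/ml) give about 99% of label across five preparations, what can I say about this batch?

At label strength, your extract contains 500 µg/ml, the diluted hydrolysate 50 µg/ml and the final solution 15 µg/ml, which is the middle of your calibration range. Treating the standards identically accounts for the yield of the hydrolysis and colour reaction.

Pure standards could mislead if an excipient passed the filter and either absorbed at 408 nm or altered colour formation, but these ingredients give little scope for that. Cellulose and magnesium stearate are practically insoluble in water, and sodium starch glycolate swells and is largely retained with them, as is any white pigment. Hypromellose dissolves, but a film coat is only a few percent of tablet weight, so it would contribute roughly 1 µg/ml or less to the final solution. It is colourless and has no amine or beta-lactam group to take part in the reaction. Nothing in this list would consume an appreciable share of the alkali either. Excipient bias is therefore too small to change the reading.

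You can report that the batch averages about 495 mg of cefprozil per tablet, or 99% of label, quoting the standard deviation of your five preparations. By this assay, its content agrees with the label and lies comfortably within the usual 90–110% range.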